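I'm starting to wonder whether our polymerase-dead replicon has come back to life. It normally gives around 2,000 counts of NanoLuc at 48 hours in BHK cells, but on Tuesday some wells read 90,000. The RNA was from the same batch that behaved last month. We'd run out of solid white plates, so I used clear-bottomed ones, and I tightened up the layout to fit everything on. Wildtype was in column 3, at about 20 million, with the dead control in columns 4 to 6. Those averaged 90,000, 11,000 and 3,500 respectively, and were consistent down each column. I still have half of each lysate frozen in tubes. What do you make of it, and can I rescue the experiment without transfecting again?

This is almost certainly light leaking from the wildtype wells through the clear plate bottom. The signal falls with distance from column 3, and 90,000 is only 0.45% of 20 million. Reversion wouldn't follow plate position, and your frozen lysates should rescue the experiment.

1. Thaw them, mix and bring them to room temperature. NanoLuc generally tolerates a freeze and thaw well.
2. Load equal volumes into a solid white plate, with wildtype and other bright samples on a separate plate or several columns away. Solid black also works, with lower counts.
3. Put buffer-only wells beside wildtype to measure leakage, add fresh substrate and read after about three minutes.
4. Reread every sample and use only the new values, since other dim wells may have been inflated too.

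Columns 4 to 6 should now agree, at roughly your usual ratio to wildtype. If the gradient persists with no bright neighbours, wildtype material was probably carried over during pipetting. In that case, column 6 is your least affected control, and any dim samples you depend on need repeating.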